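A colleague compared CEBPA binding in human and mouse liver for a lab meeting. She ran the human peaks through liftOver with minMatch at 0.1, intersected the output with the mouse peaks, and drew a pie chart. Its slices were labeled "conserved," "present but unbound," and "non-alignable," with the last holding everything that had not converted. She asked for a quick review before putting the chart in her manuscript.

As drawn, the chart probably exaggerates the non-alignable slice at the expense of the other two. Her permissive threshold is sensible, but it cannot find sequence that the chains never included. The slice could be about twice its proper size. Support for that factor is slim, so she must reclassify the peaks instead of dividing by two.

She should put every peak through an independently constructed multispecies alignment, such as mammalian EPO from Ensembl, converting assemblies as needed. Any peak with a base aligned to a mouse base passes. A pass rate resembling liftOver's would not vindicate the chart, because the two pipelines lose different regions.

The corrected slice contains only peaks rejected by both. She can count it by adding the two success counts, subtracting their overlap, and taking the result away from the peak total. Recovered peaks join "conserved" if they overlap mouse binding, and "present but unbound" otherwise.

To guard against false matches, she should compare shared placements, view flanking genes at some recovered loci, and try requiring more aligned bases.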